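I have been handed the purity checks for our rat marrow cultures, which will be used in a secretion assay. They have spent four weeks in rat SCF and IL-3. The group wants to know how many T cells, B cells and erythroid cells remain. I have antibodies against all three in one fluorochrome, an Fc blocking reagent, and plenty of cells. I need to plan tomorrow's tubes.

The usual first choice would be a fluorescence-minus-one gate. However, my flasks probably contain many mast cells, which can bind antibodies nonspecifically despite Fc block. A tube omitting those antibodies cannot show this, so I would count dim mast cells as contaminants.

I will instead gate above the dim population in a complete panel with lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. Every tube gets heparin before staining, except one extra isotype tube to check suppression. The evidence is qualitative and from mice, so I will confirm that fresh rat marrow positives still clear my boundary.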